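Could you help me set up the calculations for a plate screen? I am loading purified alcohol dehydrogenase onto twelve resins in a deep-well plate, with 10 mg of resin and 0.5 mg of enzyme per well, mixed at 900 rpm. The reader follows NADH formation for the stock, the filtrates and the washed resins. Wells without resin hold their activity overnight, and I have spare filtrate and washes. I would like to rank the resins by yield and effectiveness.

Add a protein plate before you rank anything. Mixing with resin can inactivate enzyme that remains in the filtrate, and your resin-free wells would never show it. On activity alone, a resin that damages dissolved enzyme could look like your best binder.

First, assay protein in the stock and in each filtrate pooled with its washes. Give every resin its own blank of buffer mixed with that resin. Inspect the wells for precipitate, because protein caught on the filter would be scored as bound.

Next, convert the readings to total milligrams and subtract recovered protein from offered protein. Rank yield by this bound mass divided by the mass offered. Multiply bound mass by the stock's U/mg to get expected activity, and rank effectiveness by measured resin activity divided by that expectation.

Finally, compare each pool's U/mg with the stock's. A decrease beyond the scatter between replicate wells signals inactivation in solution. There is too little evidence to predict which resins will do this. Retest affected ones with slower mixing, and compare units per gram before changing speed.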